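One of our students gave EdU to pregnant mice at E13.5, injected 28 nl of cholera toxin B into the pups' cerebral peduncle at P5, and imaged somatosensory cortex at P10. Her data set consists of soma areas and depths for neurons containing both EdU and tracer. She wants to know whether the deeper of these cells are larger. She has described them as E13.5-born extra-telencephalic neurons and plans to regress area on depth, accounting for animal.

Double-labeled cells arise when a neuron inherits EdU from its progenitor's final divisions and later carries tracer back from the peduncle. Such tracing misleads when unlabeled cells are called intra-telencephalic, because small injections miss the non-callosal E12.5 cohort and can thereby flip the apparent birth order. That question requires filling the corpus callosum before pruning.

Every neuron in her data set contains tracer, however, so each has direct evidence of a subcortical axon. Her description is correct, and no further injection is needed. She should run the regression as planned.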